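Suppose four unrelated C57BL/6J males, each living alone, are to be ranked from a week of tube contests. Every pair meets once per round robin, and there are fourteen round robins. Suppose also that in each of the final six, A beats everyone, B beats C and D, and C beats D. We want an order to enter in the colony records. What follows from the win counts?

Each round robin contains six contests. Coin flips would generate win totals too, but would reproduce a specified set of winners with probability (1/2)^6, or 1/64. Repetition is therefore what makes totals meaningful.

Isolated strangers meeting only in tubes have unstable ranks over a week, though evidence is limited and labs differ, so check each group for an order unchanged through at least four round robins. Here it holds through six. Whatever produced that consistency, no home-cage encounters are needed. Count wins as usual and record A, B, C, D.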